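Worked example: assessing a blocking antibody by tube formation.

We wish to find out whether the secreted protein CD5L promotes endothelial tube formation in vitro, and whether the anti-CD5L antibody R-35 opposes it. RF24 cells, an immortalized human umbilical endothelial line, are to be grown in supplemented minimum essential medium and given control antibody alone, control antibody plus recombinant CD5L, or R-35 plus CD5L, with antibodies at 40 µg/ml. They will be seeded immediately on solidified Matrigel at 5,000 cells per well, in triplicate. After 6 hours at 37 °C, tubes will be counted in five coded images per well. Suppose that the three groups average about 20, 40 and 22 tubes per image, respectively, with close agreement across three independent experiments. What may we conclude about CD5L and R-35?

A six-hour tube count reflects cells attaching, moving and stretching into cords. There is too little time for proliferation to double the count. Matrigel and medium supply their own stimuli, but these are shared by all groups and contribute to the baseline of 20.

A contaminant in the recombinant protein, such as endotoxin, could stimulate the cells. If CD5L itself were inactive, however, an antibody against it should leave the count near 40. Instead, R-35 removes 18 of the 20 additional tubes, making contamination an unlikely explanation.

R-35 might alternatively impair the cells independently of CD5L. The matched control antibody accounts for immunoglobulin load, so this would require a separate effect that nearly halves tube formation and happens to land at baseline. An R-35-only group would test that directly, but neutralization explains the numbers more simply.

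Immortalization could also alter signalling and hence the size of the response. To mislead qualitatively, it would have to create a CD5L response absent from primary endothelium, and nothing here suggests that. All three groups share the same line, so immortalization cannot itself generate the differences between them.

The supported conclusion is that CD5L promotes tube formation by RF24 cells in vitro, approximately doubling it, and that R-35 at 40 µg/ml opposes this effect, removing about 90% of the increase, most likely by neutralizing CD5L.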